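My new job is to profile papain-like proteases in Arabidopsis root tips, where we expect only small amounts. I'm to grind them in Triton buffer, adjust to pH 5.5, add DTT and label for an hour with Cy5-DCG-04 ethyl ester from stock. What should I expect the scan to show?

This probe comes dressed for crossing membranes, yet I'll have destroyed them. Reagents like that count on cellular enzymes for their final form, and a homogenate may not oblige.

If root extract leaves the ester intact, I suspect many bands will be nonspecific and I'll overestimate the protease repertoire. In malaria parasite extracts, most can be. The free acid does better there, probably because its carboxylate helps position it. That chemistry should transfer, but individual plant proteases may prefer either form.

I'll therefore test whether hydrolysis improves specificity here. One portion of probe gets an hour in 10 mM NaOH and 10% DMSO just before use. I'll compare it with untreated ester at 1 µM, on one gel at equal loads, each with and without 10 µM E-64. If the acid retains the competed bands and reduces the others, I'll use it for the profile.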